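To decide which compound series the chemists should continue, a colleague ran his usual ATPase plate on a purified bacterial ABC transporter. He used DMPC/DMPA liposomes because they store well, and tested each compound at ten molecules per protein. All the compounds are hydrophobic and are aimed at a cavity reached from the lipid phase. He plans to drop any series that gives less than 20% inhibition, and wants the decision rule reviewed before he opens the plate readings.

This rule could discard good inhibitors. In DMPC/DMPA, a compound that gets to its site through the membrane may need some 30 times the dose that works in native-like lipids, perhaps because it enters the bilayer poorly. Even a potent compound could therefore read like solvent on his plate, however healthy the enzyme is.

Before dropping anything, he should make DMPC/DMPA and POPE/POPG (4:1) proteoliposomes with identical lipid-to-protein ratios. He should titrate representatives of each series in both, from one to at least 300 molecules per protein. Every sample needs the same preincubation, initially an hour at room temperature, and each mixture needs its own solvent control. He can then repeat the screen in the lipids that reveal inhibition at low doses.

Simply raising the dose is a poor fix. With R inhibitors and L lipids per protein, the compound can make up R/(R + L) of the membrane, and heavy loading may produce false hits through aggregation or disruption. Evidence that the shift carries across compounds is lacking, so he should measure it for each series.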